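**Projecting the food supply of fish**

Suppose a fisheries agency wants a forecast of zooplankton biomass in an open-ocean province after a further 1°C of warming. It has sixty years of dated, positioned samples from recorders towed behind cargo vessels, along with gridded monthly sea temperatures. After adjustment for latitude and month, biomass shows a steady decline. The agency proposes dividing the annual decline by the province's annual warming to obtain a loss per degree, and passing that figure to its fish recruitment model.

This ratio is meaningful only if the sampled waters experienced the province's warming. Shipping routes move, and spatial gradients dwarf climatic change. For illustration, a shift of twelve degrees of longitude toward colder water, at 0.1°C per degree over sixty years, contributes −0.02°C per year. That is enough to cancel or reverse typical warming, and latitude and month terms leave it untouched.

Establish the denominator before forecasting.

1. Draw two datasets from a single temperature product: the cells and months with biomass samples, and every cell and month in the province. Bin and weight the first as you did the biomass. If large areas are icebound or remote from routes, narrow the region and the forecast.
2. Fit each with temperature = month effect + a × centered latitude + b × year + error.
3. Compare the two values of b and their intervals. This is the decisive comparison. Examine monthly means separately, because consistently cold samples can have the right trend, while matching seasonal cycles can conceal the wrong one.
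4. If the slopes disagree, separate each sampled temperature into its fixed cell-and-month climatology and the remaining anomaly, and refit both. The climatology slope is due wholly to sampling, whereas the anomaly slope estimates local warming. Plot longitude against year, even if biomass has no longitudinal pattern, and repeat the fit on cells sampled throughout.
5. If disagreement remains, describe the decline as belonging to the sampled locations, and keep the ratio out of the recruitment model. The ships may simply have entered different communities.

For plankton recorder series from the North Atlantic Drift or sub-Arctic, expect a flat or negative sampled temperature slope. Shelf samples are more likely to track their provinces, and routes moving into warmer water could exaggerate warming. The evidence covers few regions, route drift is a plausible but unconfirmed cause, and step 4 is only a suggested diagnostic, so make the comparison for every province you use.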